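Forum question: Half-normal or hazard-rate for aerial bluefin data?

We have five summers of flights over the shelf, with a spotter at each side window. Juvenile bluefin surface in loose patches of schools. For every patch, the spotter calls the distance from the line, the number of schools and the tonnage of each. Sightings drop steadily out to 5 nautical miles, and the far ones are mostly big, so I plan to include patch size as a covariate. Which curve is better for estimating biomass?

Best answer: You may need neither. Spotters can split a nearby patch into several sightings yet log a distant one once. That mimics missing small, distant patches, so either curve could add fish you already counted, even with your covariate.

First plot total schools and total tonnage in equal-width distance bands, bootstrapping transects to see whether noise hides a decline. Where totals stay flat, use a strip transect: D = ΣB/(2wL), with ΣB the tonnage within half-width w and L the distance searched. Report this as a relative index. If totals also fall, narrow the strip or fit detection to individual schools.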